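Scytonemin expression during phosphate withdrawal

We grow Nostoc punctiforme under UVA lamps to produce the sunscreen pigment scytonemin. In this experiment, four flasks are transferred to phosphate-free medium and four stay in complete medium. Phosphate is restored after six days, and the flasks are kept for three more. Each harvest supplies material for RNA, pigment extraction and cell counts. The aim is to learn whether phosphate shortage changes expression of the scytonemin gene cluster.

1. List the cluster's genes and roles, and design a qPCR assay within each. Never rely on scyA alone, because even co-transcribed genes can respond in opposite directions.

2. Harvest at the same hour daily through recovery, because genes may react on different days.

3. Record scytonemin and chlorophyll per cell, so that transcripts can be compared with product and stress. Expect delays.

4. Keep genes separate, since averaging conceals opposing changes. After confirming near-perfect efficiency, calculate ΔCq = target Cq − mean reference Cq, and log2 fold change = complete-medium ΔCq − phosphate-free ΔCq. Plot confidence intervals.

5. Fit gene × treatment × time, with flask and RNA preparation as random effects. Terms containing gene × treatment test disagreement, which comparing individual p-values cannot do.

6. Recheck disagreements using between-gene Cq differences, which remove reference error, and a second amplicon, which exposes assay artifacts.

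7. Generalize only when genes agree, and write "no effect" only when all intervals exclude meaningful change. How often clusters split is unknown, so a single marker must first pass this comparison.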